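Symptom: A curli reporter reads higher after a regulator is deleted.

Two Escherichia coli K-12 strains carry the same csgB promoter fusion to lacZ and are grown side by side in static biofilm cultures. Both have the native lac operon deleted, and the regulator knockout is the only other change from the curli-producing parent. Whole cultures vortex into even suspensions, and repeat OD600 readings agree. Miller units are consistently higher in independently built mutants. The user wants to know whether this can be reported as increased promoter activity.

Yes, report the increase. A shared background deletion is a concern when it disables matrix synthesis, as is often done to stop clumping, because that can change a regulator's effect on the matrix promoter. Here the shared deletion only removes the native lactose genes. Both strains retain their matrix pathways and disperse well, so these two are sufficient.

Calculate Miller units as usual, compare biological replicates, and give the fold change and absolute difference with their uncertainty. Conclude that the regulator lowers this promoter's activity, directly or indirectly, under the conditions tested.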